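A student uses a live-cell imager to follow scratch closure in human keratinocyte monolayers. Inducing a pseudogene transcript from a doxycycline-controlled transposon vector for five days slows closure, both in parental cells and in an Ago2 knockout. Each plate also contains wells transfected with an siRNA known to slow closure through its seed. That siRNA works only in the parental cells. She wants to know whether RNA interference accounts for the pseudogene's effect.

**Question 1. What do her movies establish?**

They show that the effect does not require Ago2 in these cells, leaving RNAi open. Vector-expressed shRNAs can stay active in a knockout that no longer responds to transfected siRNA. Other Argonautes can repress through seeds without slicing, and prolonged expression might favor their loading. That explanation is unproven, and findings vary among labs, so she must check her keratinocytes directly. Persistence alone is also no evidence for RNAi.

**Question 2. Which added wells would make the plate interpretable?**

She needs at least two shRNAs known to slow closure through their seeds, plus a scrambled control, in comparable inducible transposon vectors. They should undergo the same selection and five-day induction. After confirming expression, she compares each construct's closure rate with its negative control, separately for each genotype.

She then reads the shRNA wells first. The pseudogene's continued activity counts against RNAi only if the knockout restores closure in those wells. If they still close slowly, seed repression has survived and the knockout cannot answer her question.

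**Question 3. What should follow if the shRNAs still work?**

She should additionally remove Ago1 and Ago3, repeat the controls, and measure Ago4, which may increase. She should also try another cell line. Drosha or Dicer knockouts would not settle the matter, since transcript fragments can load without either enzyme.

Next, she should recover all four Argonautes with the TNRC6-derived T6B peptide and sequence the associated small RNAs from induced pseudogene and empty-vector cultures. She reports pseudogene-derived reads of 18–25 nucleotides as a share of all reads, takes positions 2–7 as seeds, and tests abundant species as siRNAs in the scratch assay. Available seed-toxicity scores can be compared between enriched and depleted endogenous RNAs, although that evidence is correlative and concerns survival more than movement.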